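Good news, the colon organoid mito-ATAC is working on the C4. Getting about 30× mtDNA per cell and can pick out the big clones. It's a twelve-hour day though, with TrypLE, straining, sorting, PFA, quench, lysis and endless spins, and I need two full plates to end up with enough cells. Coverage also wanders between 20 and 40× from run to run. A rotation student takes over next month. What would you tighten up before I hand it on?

I'd tighten the permeabilization first, as it's the likeliest source of drift, and then cut spins. Before changing anything, downsample old runs to equal reads per cell. If coverage converges, you only need consistent sequencing. Either way, 20 to 40× is fine for big clones.

Specify the cell number and volume going into lysis, time it to the moment of dilution, and use fresh methanol-free formaldehyde. Harvest on the same day after passage, since differentiation changes mitochondrial content.

For yield, count cells after each step once to find the losses. Remove Matrigel thoroughly in the cold, add 10 µM Y-27632 during TrypLE, and check every five minutes, stopping at mostly single cells. Strain once, use BSA-coated tubes and a swinging bucket, and leave a little liquid over each pellet.

The sort is your biggest potential time saving. If viability is above about 90% with few clumps, try a split sample without it, comparing TSS enrichment, doublets and clone calls. Magnetic dead-cell removal is the middle option. Also test cryopreserving dissociated cells, which would split the day in two. Keep the fixation and quench as they are for the handover, and retain your current method wherever a shortcut does worse. If you later need more depth for smaller clones, test cold absolute methanol (ten minutes on ice) in place of PFA on a split sample. It can recover much more mtDNA on C4, possibly because it leaves no crosslinks to obstruct PCR.

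Then write it up with photos of the digestion endpoint and pellets. Have the student watch once and run once on a line whose clones you know, and bank that line as a reference.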